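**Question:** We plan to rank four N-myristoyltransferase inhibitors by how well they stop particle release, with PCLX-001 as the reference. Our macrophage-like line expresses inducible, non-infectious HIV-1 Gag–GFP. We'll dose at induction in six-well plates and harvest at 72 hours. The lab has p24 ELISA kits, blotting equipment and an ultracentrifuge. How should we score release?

**Best answer:** The quickest option would measure everything carrying a marker and name that total after one of its sources. Whenever other sources contribute, such a total overstates the one you want, especially as that one dwindles. Cell biologists meet this when weighing cells entering mitosis. They read the gain as biosynthesis, but some comes with swelling, possibly from ion uptake.

Your total would be supernatant p24, which includes antigen both inside and outside particles. Your compounds should shrink the particle share, so an effective inhibitor could rank last.

In this kind of line, 1 µM PCLX-001 raises supernatant p24 roughly threefold while pelleted Gag becomes undetectable, apparently because unassembled Gag leaves in soluble form. That figure rests on one line, and your other compounds may differ, so rank them on pelleted Gag.

Choose doses that leave viability intact. Clear each supernatant at 3,000 g for 10 minutes and save an aliquot for total p24. Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal proportions of the pellets alongside cell lysates, and divide each signal by its matched vehicle. Your best compound lowers pelleted Gag at the lowest dose while leaving cellular Gag steady.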